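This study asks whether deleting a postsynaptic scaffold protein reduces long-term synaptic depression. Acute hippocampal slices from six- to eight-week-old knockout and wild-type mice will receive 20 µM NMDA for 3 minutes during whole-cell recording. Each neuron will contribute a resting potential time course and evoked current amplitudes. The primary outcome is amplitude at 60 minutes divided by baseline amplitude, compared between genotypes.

Eligible recordings must have NMDA followed immediately by 5 minutes of the antagonist APV (100 µM), with 1.3 mM Mg²⁺ and 1 mM ascorbate in all bath solutions. This sequence preserves depression while ending receptor activation. Simple washout can leave neurons permanently depolarized, probably through lingering agonist, so analyzing survivors could confuse differences in vulnerability with differences in plasticity.

Within each genotype, we will subtract the mean ratio of time-matched, APV-only controls. Because the protective benefit has not been measured, we will report failures to repolarize by group and check APV arrival if they persist.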